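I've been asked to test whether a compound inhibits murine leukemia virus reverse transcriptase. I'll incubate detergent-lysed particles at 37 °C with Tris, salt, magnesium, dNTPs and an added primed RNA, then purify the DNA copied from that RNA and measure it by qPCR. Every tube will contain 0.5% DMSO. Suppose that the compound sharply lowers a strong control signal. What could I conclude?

Solvent effects come to mind first, but DMSO is matched throughout.

I do pause over using a simplified reaction to speak for function. That misleads when the real task has further requirements that the test never sees. With permeabilized particles copying their own genome, for instance, cores stabilized by inositol hexakisphosphate look ready, yet make little DNA without millimolar ribonucleotides such as ATP or CTP. My mix contains none.

However, my enzyme is released and copies an added template, which requires neither ribonucleotides nor a core stabilizer. Its DNA product is also the very outcome I'm asking about, so no later step is left to fail unseen.

I could conclude that the compound inhibits DNA synthesis by the released enzyme under these conditions. I'll keep the mix as written and report activity relative to the solvent control.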